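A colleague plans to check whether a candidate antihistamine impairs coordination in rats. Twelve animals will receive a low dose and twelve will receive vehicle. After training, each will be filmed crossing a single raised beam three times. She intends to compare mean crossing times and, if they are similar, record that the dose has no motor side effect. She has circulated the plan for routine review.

Similar times would not be enough for that conclusion. In at least one mildly impaired mouse line, animals that cannot walk a beam often crawl over it at around walking speed. That evidence comes from mutant mice, so in dosed rats it is a possibility to check. Even in mice, laboratories report mixed results, with some crawling lines also slower or slipping more, and some deficits showing only or first on the narrowest beam.

The essential revision is to score how each rat crosses.

1. Choose four diameters suited to rats, from easy to difficult. The mouse series of 12, 10, 8 and 6 mm will need scaling up. Train for two days and film three trials per beam on the third, widest first. Note that this confounds diameter with practice, fatigue and time since dosing.
2. With treatment concealed, assign each trial to walking, crawling or failure under preset rules. Belly dragging or side clasping could define crawling, and falls, jumps or rescues could define failure.
3. Express each rat's walks as a fraction of all attempts per beam. One suitable analysis is Fisher's exact test on rats walking at least two of three trials, with a cutoff of 0.0125 for the four beams.
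4. Measure time and hindlimb slips along a fixed central stretch, and present them by style.
5. Compare crawling and failure between groups on every beam, then compare same-beam times by group and by style. This reveals whether timing conceals an effect, without identifying its cause.
6. If treated rats crawl, impaired coordination is plausible, but fear, motivation or build may contribute. Check weight, strength and gait first. If a ladder is used, include step length, step timing and interlimb coordination, since its times and missteps can appear normal.

Times and slips can remain the main measures if all rats walk throughout, or if treatment clearly worsens them, with style reported alongside. If treated rats crawl or fail more at normal times, she should make walking success a main endpoint and flag the dose for follow-up.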